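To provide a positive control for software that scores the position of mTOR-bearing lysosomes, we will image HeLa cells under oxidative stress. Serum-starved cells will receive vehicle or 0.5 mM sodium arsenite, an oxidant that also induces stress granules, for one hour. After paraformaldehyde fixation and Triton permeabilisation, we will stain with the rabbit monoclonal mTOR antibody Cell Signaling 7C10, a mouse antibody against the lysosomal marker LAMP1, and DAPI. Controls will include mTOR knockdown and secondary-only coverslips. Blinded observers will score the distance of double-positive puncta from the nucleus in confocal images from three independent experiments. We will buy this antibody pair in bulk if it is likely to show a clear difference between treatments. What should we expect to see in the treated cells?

Arsenite promotes dynein-driven transport of lysosomes towards the microtubule organising centre, so the expected direction is inward. An hour should be ample. A peripheral lysosome in a HeLa cell has perhaps 10 to 15 µm to travel, and at 0.5 to 1 µm per second it would arrive within ten minutes even if moving inward only a twentieth of the time.

We also need mTOR to be on those lysosomes. Its recruitment depends mainly on amino acids acting through the Rag GTPases, and serum withdrawal leaves the medium's amino acids in place. The 7C10 antibody shows this pool well after paraformaldehyde fixation, and knockdown will check its specificity. Stress may weaken the lysosomal signal, but with a hundred or more lysosomes per cell, losing half would still leave plenty to locate.

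Could stress granules be mistaken for them? A few dozen granules of one or two square micrometres cover roughly 5 to 10% of the cytoplasm, and they lack LAMP1. Even if they picked up some mTOR staining, chance overlap in confocal sections should contribute only a small minority of double-positive puncta.

The comparison with vehicle is tighter, because serum starvation itself draws lysosomes inward. If fed cells average about 7 µm from the nuclear edge and a packed cluster about 3 µm, starved cells might already sit at 5 µm. That halves our available shift. Still, with a spread between cells of around 2 µm, fifty cells per group give a standard error on the difference of 0.4 µm. The remaining shift would be five times that, so it should show in each experiment, although individual cells will overlap.

We should therefore expect mTOR and LAMP1 to gather together in a tighter cluster beside the nucleus in treated cells, with fewer peripheral puncta and shorter distances than in vehicle. I am fairly sure of the direction, less so of the size, and a clear difference is likely enough to go ahead with this pair.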